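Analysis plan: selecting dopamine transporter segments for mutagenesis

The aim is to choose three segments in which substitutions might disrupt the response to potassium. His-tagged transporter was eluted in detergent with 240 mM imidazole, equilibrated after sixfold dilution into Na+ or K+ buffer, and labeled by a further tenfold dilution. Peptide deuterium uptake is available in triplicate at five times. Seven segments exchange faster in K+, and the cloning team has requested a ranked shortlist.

Ranking will wait for an imidazole control, because the samples contained 40 mM during equilibration and 4 mM during labeling. An additive that affects only one state survives subtraction and could send us after the wrong segments. In serotonin transporter, imidazole can increase TM10 and TM12/C-terminal helix exchange in K+ with little effect in Na+. Whether our protein behaves similarly must be measured.

1. We will transfer protein into each ion buffer by size exclusion, hold detergent and lipids constant, and verify ligand binding.
2. Each preparation will be labeled with and without imidazole, added back at the original concentrations and matched pH.
3. For every peptide and time, we will calculate the uptake difference ΔD = D(K+) − D(Na+). Bias equals ΔD with imidazole minus ΔD without it.
4. Segments will be ranked on imidazole-free ΔD that exceeds replicate error, preferably at consecutive times.

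All covered segments will be reconsidered, since carryover can also hide protection. A segment with both bias and a persistent difference remains eligible on the persistent part alone.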